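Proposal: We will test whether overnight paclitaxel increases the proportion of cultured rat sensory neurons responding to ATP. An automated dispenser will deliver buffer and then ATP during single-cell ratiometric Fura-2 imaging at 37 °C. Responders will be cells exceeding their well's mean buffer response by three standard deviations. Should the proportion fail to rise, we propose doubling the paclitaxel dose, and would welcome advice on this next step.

Review: Uneven dye loading is the customary objection, but ratiometric imaging largely deals with it. My concern is that a physical intervention serves as the sole definition of no response. When such a reference elicits the very outcome being measured, real effects are written off as background. Oral toxicologists meet this with artificial saliva, which, for unknown reasons, raises an inflammatory signal in cell monolayers and can mask the products dissolved in it.

Here the jet of buffer is the questionable vehicle. Oxaliplatin can make human stem-cell-derived nociceptors respond to liquid addition, driving buffer-based cutoffs high enough to exclude true agonist responders. Whether paclitaxel does so in these rat cultures needs checking. If it does, sensitization would be underestimated, and a higher dose might worsen the undercount.

I would make the first contingency an inspection of buffer amplitudes and cutoffs by treatment. Large buffer responses concentrated in treated wells would support the suspicion. Specify in advance a fixed boundary, calibrated in your own ratio units, above pooled untreated buffer noise and below clear ATP responses, and confirm that these ranges are distinct. Retain each well's mean plus three standard deviations, but substitute the boundary wherever it is lower. Report the proportion crossing that boundary after buffer as a separate endpoint.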